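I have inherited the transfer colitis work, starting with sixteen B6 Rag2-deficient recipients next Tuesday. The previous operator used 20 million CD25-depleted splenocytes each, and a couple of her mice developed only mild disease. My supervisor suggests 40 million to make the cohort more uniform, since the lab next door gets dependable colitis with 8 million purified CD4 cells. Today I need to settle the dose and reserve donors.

The neighbors' experience cannot justify our increase, because their inoculum lacks B cells. Ours has plenty, along with CD25−Foxp3+ cells that the beads leave behind. If I also supply a large conventional CD4 pool, I have all three ingredients for rebuilding regulatory T cells, partly through conversion. Doubling could give me uniformly healthy mice without altering a single starting percentage.

What I need, then, is absolute counts. I will stain the depleted suspension for CD4, CD25, Foxp3 and CD19 and multiply each fraction by the viable cells per injection. Assuming 15% conventional CD4 cells, our present dose supplies 3 million, which should cause disease. The proposed one supplies 6 million, enough to protect given about 10 million B cells and residual Foxp3+ cells at about 1% of CD4 cells.

I will reserve donors for 20 million per mouse. The doses in between are uncharted and our flora could move the threshold, so any increase gets a small parallel pilot first, with colons scored on day 28 however well the animals look.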